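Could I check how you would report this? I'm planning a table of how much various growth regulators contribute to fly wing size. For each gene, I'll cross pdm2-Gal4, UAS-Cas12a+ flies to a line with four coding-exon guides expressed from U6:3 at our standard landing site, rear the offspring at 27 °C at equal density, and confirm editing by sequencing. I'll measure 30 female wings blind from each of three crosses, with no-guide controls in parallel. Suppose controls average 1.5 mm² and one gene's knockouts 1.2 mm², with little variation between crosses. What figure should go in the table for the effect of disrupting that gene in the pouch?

Wing area reflects the number and size of the cells that survive to build the blade, so I'm asking what could reduce either if this gene had no role in growth. Gal4, nuclease expression, temperature and crowding are shared with the controls. The main thing they don't share is DNA cutting.

Could four cuts kill enough cells to shrink the wing by themselves? Breaks can cause some apoptosis, and occasionally loss of part of a chromosome arm. But four sites clustered in one gene are a small load for the repair machinery, and cutting stops once indels or deletions destroy the targets. The growing disc also replaces lost cells very effectively, and can produce a nearly normal wing after substantial cell death. To remove a fifth of the adult area, damage would have to be heavy or persistent enough to outrun that compensation. With an irrelevant gene, I'd expect wings close to 1.5 mm². A four-guide array against a gene dispensable in the wing would measure any small offset, which would matter mostly for entries of a few percent.

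I also wonder whether the readout could hide part of the effect. Somatic editing is mosaic, so some cells may keep a functional allele or residual protein. Four coding guides make escape much less likely, and sequencing will confirm editing. This limits any claim about a complete null, but you are reporting the effect of disruption in the pouch, which is what you measured.

I would enter a 20% reduction in adult wing area, from 1.5 to 1.2 mm², equivalent to 0.80 of control, with an interval calculated across the three crosses. I'd label it as pouch-targeted disruption in females at 27 °C, relative to no-guide controls.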